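A thousand bases of DNA on either side is the customary margin when known genes are exported to train a gene-finding program. That margin can make one program, SNAP, substantially worse at locating a gene's coding pieces, while another, GlimmerHMM, is unharmed. Nobody knows why, but a contest on identical files handicaps them unequally.

The difficulty reaches well beyond software. Whenever competitors respond differently to a default, their scores partly record how well the default suits them. Consider a question from cell death research.

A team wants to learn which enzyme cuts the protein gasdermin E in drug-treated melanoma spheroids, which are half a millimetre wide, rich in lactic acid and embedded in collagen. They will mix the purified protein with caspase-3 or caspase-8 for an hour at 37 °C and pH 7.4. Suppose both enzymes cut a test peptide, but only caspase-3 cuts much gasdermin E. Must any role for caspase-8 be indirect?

Here the enzymes are the competing programs, and pH 7.4 is the customary margin. Cells steeped in lactic acid may sit well below it, and the peptide shows only that both enzymes are active.

No analogy can say which enzyme benefits from acid. That comes from experiment: caspase-8 cuts gasdermin E weakly in standard buffer and markedly better at pH 6.5, although the evidence is slim and the reason unknown. In acidified cells it appears to bypass caspase-3, so the team could dismiss the very enzyme they seek.

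They should run the reactions at pH 7.4, 7.0 and 6.5 from the outset, each with an enzyme-free control, and measure the pH inside the treated cells to learn which result applies. Because both enzymes cut at the same position, Asp270, and leave identical fragments, they should then deplete each separately in the spheroids.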